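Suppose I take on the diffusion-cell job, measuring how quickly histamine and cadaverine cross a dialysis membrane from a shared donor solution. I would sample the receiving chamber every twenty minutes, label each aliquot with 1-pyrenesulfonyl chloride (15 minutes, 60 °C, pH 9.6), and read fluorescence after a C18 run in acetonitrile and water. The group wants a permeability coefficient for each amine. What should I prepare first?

Two amines would normally mean two peaks, but I should expect four. Cadaverine supplies one, and completely labelled histamine supplies three at quite different retention times. I mustn't write off the extras as breakdown products or material leaching from the membrane.

Before assembling the cell, I'll inject each amine by itself, histamine at two dilutions, and a reagent blank. Peaks that follow histamine concentration and aren't in the blank get a mass check for the doubly labelled product, [M+H]+ at m/z 640–641.

The latest one sits just behind cadaverine. Overlap would contaminate both transport rates, so I want resolution of 1.5 or more.

Adding the three areas gives a linear standard curve. I can't claim that this is more accurate than choosing one, and unequal responses could matter if the proportions drift. I'll therefore check linearity, repeat injections, and the proportions in spiked receiver fluid against standards.

Provided those hold, I'll calculate histamine permeability from summed areas, treating calibrants identically, and cadaverine permeability from its single peak.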